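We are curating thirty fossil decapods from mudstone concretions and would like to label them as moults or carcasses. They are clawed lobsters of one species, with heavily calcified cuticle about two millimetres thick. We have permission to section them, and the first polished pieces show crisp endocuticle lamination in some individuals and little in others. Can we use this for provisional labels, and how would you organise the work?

Most people would begin by scoring endocuticle lamination, and that is a reasonable course here. Decapods resorb inner cuticle before shedding, which can leave a moult with degraded lamination while a carcass retains it.

This reading becomes misleading in thin-shelled prawns, whose moults can stay as finely laminated as carcasses. Your animals are thick-shelled, heavily calcified lobsters, the kind of material from which the criterion came, so go ahead.

1. Photograph each specimen before cutting, and record which parts are articulated, displaced or missing. Note any evidence of quiet water and rapid burial.

2. Sample the same body position in each animal, comparing individuals of similar size where possible.

3. Prepare flat sections perpendicular to the shell surface and mark the outer face. Avoid relying on fractures, where layers separate and the two faces are easily confused.

4. Examine several fields per section and score the endocuticle as well laminated, showing lamination loss, or unreadable. Put sections that are recrystallised or weathered throughout in the last group, since alteration can erase structure too.

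5. Label well-laminated specimens "probable carcass", and those with lamination loss in otherwise well-preserved cuticle "probable moult". Leave unreadable ones indeterminate.

6. Compare the labels with your whole-body observations. Any preserved muscle establishes a carcass. A displaced carapace on an otherwise articulated, quickly buried body supports a moult. Where posture and cuticle disagree, leave the specimen unassigned.

7. Write the supporting evidence on each record, so that a later curator can reassess it.

Keep the word "probable", because the criterion rests on limited material even in lobsters. The comparison in step 6 will help you judge how well it holds in your species. I would not add thinning or inner-surface abrasion to the score, as neither is established as diagnostic. For provisional labels, your planned sections are a suitable basis.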